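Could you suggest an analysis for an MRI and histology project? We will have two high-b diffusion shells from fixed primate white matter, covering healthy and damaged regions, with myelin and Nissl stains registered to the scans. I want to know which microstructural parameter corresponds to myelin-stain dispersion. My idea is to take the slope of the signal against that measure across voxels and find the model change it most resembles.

Build the analysis around four predictors: density and dispersion from the myelin stain, and the same pair from Nissl. With myelin dispersion by itself, the slope also collects the effects of features that accompany it. In fixed, partly lesioned macaque anterior white matter at b = 7 and 10 ms/μm², that yields a confident verdict of intra-axonal signal giving way to extra-axonal signal. With all four predictors, the verdict is fibre dispersion.

For each shell, regress the direction-averaged signal and the anisotropy on the four simultaneously, and take the myelin dispersion coefficients to your model comparison. Nissl dispersion is no substitute, as it continues to indicate the compartment swap.

Then draw those coefficients over the winning prediction, because a high probability only means that it beat the alternatives. Look closely at the direction average, which true dispersion leaves unchanged, and call a poor match unexplained.

Finally, run your one-predictor version on the same voxels to see whether your tissue is affected. If the winner differs or the slopes shift beyond their uncertainty, report the four-predictor result wherever its pattern matches.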